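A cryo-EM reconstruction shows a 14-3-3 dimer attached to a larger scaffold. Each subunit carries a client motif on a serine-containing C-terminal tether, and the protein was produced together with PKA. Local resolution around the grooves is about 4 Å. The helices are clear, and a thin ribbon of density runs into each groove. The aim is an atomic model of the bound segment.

Count residues along the ribbon from the conserved C-terminal tryptophan to the phosphate. This works because PKA can apparently phosphorylate tether serines with downstream arginines, which may bind backwards and mimic the motif. Template fitting misses that, but chain length constrains it.

Each residue spans at most about 3.5 Å, so an alpha-carbon separation d requires n ≥ d/3.5 residues. Slack permits more, so only a continuous path too short for the motif implicates the tether. Refine feasible sites in both directions, reporting ties as ambiguous.

Reversal is sparsely documented, so verify with a tether lacking serine and threonine.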